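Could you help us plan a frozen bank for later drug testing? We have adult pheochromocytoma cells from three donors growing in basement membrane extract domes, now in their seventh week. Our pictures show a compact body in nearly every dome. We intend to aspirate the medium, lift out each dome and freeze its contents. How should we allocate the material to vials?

First establish what you would be freezing. Those bodies may be contracted cell networks of unknown role, while organoids can grow outside the matrix from about day 14. Your plan could bank the clusters and discard the organoids. Evidence for this pattern is thin, so scan every well wall to wall before aspirating. Save the medium, rinse organoids off the floor, and only then dissolve the dome. Label dense clusters separately and rescan for anything missed. Allocate vials by recovered organoid count, and test a thaw, since recovery after freezing is unproven.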